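To compare lactate levels in fly brains, researchers use a fluorescent protein sensor. It might seem to require living tissue, but resting differences between genotypes remain readable after brief, cold fixation, possibly because the sensor's shape is preserved. Brains can be gathered together and imaged later.

Coral biologists have a similar convenience. Symbiotic algae that were alive when placed in formalin reportedly go on excluding a blue dye, while those already dead take it up. Nobody knows why. In both cases, a readable trace outlasts life, and that changes the timetable.

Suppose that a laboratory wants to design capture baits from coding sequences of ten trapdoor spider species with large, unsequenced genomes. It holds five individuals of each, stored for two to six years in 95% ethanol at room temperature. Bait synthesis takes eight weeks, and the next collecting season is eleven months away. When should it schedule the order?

The date depends on whether preserved material can stand in for living material. Where only a trace is needed, assuming that it cannot tends to add needless delay. Here the trace is fragmented RNA, which software can assemble through its overlaps. Waiting for live spiders could lose a year.

Years in 95% ethanol can leave spiders with enough RNA for thousands of shared single-copy genes, probably because dehydration slows its breakdown. The laboratory should therefore pilot a few now, including the oldest, while keeping vouchers. That means grinding whole bodies over liquid nitrogen, extracting with TRIzol and sequencing amplified cDNA. Since the failure rate is unknown, it should reserve spares and schedule the order to follow assembly, leaving fieldwork for species that repeatedly fail.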